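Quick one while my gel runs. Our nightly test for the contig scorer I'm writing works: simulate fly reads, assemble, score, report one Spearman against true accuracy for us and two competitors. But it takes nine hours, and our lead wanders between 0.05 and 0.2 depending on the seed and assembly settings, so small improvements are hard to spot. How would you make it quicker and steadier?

Stop simulating and assembling every night. Only your scorer changes, so build a frozen panel once, perhaps three seeds by three assembly settings, and cache the reads, assemblies, true accuracies and both competitors' scores. Cache the read alignments too, unless you're changing that step. The nightly job then just runs your scorer on nine assemblies in parallel.

Compare each version with the previous one on the same assemblies, and report the nine paired changes in Spearman with their mean. Most of the seed and settings variation cancels, so a consistent gain of 0.01 can show up. Fix your scorer's own seed, and run one commit twice to check for leftover noise. For error bars, use a paired bootstrap over genes or loci, since related contigs aren't independent.

Some wander may come from accurate but redundant contigs, which lose their reads to a better contig and get bottom scores. Plot score against accuracy to check. Report Spearmans and contig counts both with and without contigs that any tool bottom-scores, and claim an overall lead only if both agree, since the ranking can reverse.

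If scoring is still slow, simulate from a tenth of the loci at unchanged coverage, keeping paralogues together. Thinning the reads instead would change the assembly errors you're testing. It's also worth reporting chimeras, fragments and collapsed copies separately, because one correlation can hide a real gain in a rare class.

Keep the full run for releases, with fresh seeds and ideally a second species, to catch overfitting to the panel.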